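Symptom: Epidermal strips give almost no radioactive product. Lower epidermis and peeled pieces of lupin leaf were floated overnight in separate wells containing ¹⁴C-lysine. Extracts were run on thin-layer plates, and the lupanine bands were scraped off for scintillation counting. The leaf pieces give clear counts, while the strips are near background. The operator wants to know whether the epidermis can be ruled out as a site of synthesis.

Likely cause: Isolated lupin epidermis can lose nearly all its alkaloids within hours, so even a major producer may look inactive. Counting the medium may not help, because the loss could reflect cell death or metabolism as well as export.

Check: Compare total lupanine in fresh and floated strips with a chemical assay.

Remedy: Keep the leaf whole until labeling ends.

1. Supply the tracer continuously through the cut petioles of detached leaves.
2. Take at least three leaves at each of 0, 6, 10, 18 and 24 hours.
3. Peel each at harvest, and immediately freeze the strip and remainder separately.
4. Count the lupanine and lysine bands, and quantify total lupanine.
5. Calculate lupanine radioactivity per milligram of tissue and specific activity, which is lupanine radioactivity divided by total lupanine.

Interpretation: A source should tend to lead early on both measures, although a large existing pool lowers specific activity. Use the lysine counts to check whether that tissue simply received more precursor. Rapid import remains possible, so confirm the location by measuring biosynthetic gene expression in fresh tissues.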